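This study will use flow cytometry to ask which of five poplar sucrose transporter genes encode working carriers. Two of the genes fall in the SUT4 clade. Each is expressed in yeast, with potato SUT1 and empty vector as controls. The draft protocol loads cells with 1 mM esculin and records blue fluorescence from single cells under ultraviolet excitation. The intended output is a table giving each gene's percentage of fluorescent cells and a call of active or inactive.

Each recorded event combines imported esculin with background fluorescence. Import follows v/Vmax = S/(Km + S), where S is substrate concentration. A carrier with a hypothetical Km of 8 mM runs at one ninth of capacity at 1 mM and half at 8 mM. If capacity is also small, a working SUT4 population can overlap the vector histogram completely while high-affinity SUT1 looks excellent. No gate can repair that, so we amend the draft as follows.

1. The SUT4 candidates will start at 8 mM esculin. Every uncharacterized gene will be compared at 1, 2, 4 and 8 mM, with a vector sample at each level and a check for precipitate.
2. Pellets will be shaken for 60 minutes at 30 °C in 200 µL of esculin in 25 mM citrate, pH 5, without added calcium. They will be collected at 1,300 × g for five minutes and washed twice in 200 µL of buffer.
3. We will use the available optics nearest 367 nm excitation and 454 nm emission. Median fluorescence of comparably sized single cells will replace division by OD600. Positive gates will be set from vector cells at the same concentration, since background may increase with dose.
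4. We will select a concentration giving reproducible separation for each gene, and only then refine pH.
5. An active call will require that 20 mM sucrose, present during loading, reduces fluorescence more than separate glucose and sorbitol controls do. Partial reduction will qualify because the competitor is in modest excess.
6. Genes remaining at background will be listed as unresolved pending radiolabelled sucrose uptake. Their products may reject esculin or fail to reach the yeast surface.

Support for 8 mM comes from one potato transporter with little replication, and experience elsewhere is mixed. The analyst must therefore confirm separation in independent cultures before fixing the conditions.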